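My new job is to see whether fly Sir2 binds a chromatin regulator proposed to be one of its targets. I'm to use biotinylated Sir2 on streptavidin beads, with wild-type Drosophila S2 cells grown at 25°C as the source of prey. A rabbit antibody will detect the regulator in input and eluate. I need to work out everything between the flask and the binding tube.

If the proposal is right, these cells are continually carrying out the reaction for which my bait is built. That's awkward, because an enzyme tends to have less affinity for a molecule it has finished with. The truer the hypothesis, the less suitable prey there might be.

Here the cells' Sir2 could leave the regulator mostly bare of acyl groups. My antibody would still show lots going in, and I'd report no interaction when I had offered only product. I don't know that this happens in flies. Even for mammalian cells it is only a likely explanation, resting on one protein pair.

The way to find out is to restrain deacylation in the flask, as by lysis the marks would be gone. I'll split a culture, giving one half 10 mM nicotinamide for 24 hours and the other vehicle. That dose is borrowed from mammalian cells, so I'll check survival and probe the immunoprecipitated regulator for several acyl groups before settling on it. Both lysates will go on bait and control beads, cold and with no added NAD⁺, and I'll compare recovery as a fraction of each input.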